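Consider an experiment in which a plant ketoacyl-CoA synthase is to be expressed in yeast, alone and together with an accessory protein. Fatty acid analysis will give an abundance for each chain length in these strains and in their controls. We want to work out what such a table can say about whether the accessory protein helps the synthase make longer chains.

Each abundance records what accumulated in one host under one set of conditions. The longest chain observed is therefore only a lower bound on the proteins' reach. In INVSc1, maize ZmKCS5 or ZmKCS6 with GL2 or GL2-LIKE merely increases existing chains under the GAL1 promoter (galactose, 48 hours), yet makes new 30:0 under GPD (glucose, 72 hours). It follows that an unchanged maximum under GAL1 cannot exclude extension. Before rejecting that role, express both genes from GPD in a wild-type diploid, grow for 72 hours in glucose, and compare with empty-vector and single-gene controls.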